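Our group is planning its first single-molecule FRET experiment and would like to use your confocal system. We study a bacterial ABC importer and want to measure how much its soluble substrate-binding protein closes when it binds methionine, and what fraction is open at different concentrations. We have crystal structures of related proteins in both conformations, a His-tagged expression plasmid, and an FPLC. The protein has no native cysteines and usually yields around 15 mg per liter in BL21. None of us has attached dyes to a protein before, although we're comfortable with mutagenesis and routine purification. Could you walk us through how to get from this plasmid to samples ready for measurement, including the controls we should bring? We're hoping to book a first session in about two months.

Start by making two or three double-cysteine mutants, which is realistic in two months. Choose exposed, nonconserved sites, one per lobe, about 40 to 60 Å apart and changing by at least 8 Å. Omit any signal peptide and lipidation site.

Purify with DTT. These proteins often retain methionine despite washing, so unfold and refold on the nickel column to strip it. Desalt away the DTT, then immediately label 50 µM protein with fivefold excesses of Alexa 555 and Alexa 647 maleimides, at pH 7.2 overnight at 4 °C. Remove free dye by gel filtration and check labeling by absorbance.

Bring micromolar stocks for dilution to about 50 pM, donor-only and acceptor-only samples, buffer, a methionine series spanning the Kd, and ideally a nonbinding mutant. Confirm beforehand that labeled protein retains wild-type affinity and that methionine changes its FRET in a fluorometer. If it reads closed with and without methionine, suspect leftover ligand and repeat the refolding before blaming the dyes.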